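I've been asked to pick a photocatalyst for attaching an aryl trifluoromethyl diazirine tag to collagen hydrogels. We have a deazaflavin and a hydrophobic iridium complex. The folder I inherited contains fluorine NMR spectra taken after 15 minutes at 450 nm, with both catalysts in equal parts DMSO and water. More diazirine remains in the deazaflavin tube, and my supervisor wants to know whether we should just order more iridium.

That solvent suits the iridium, but our gels will sit in buffer. Could that change the order? It could, because lit deazaflavin oxidises DMSO to dimethyl sulfone and breaks down faster as a result. The leftover diazirine may only tell me that the catalyst died early.

So I need a deazaflavin run whose only DMSO comes from the stocks. I'll take 980 µL of PBS at pH 7.4 and add 10 µL each of 10 mM diazirine and 1 mM catalyst. That leaves 2% DMSO, which should be tolerated, although no threshold is established. After sparging the sealed vials with argon for 10 minutes, I'll illuminate for 1, 2, 5 and 15 minutes, since two finished reactions would look alike.

Then I'll add 100 µM 4-(trifluoromethyl)benzoic acid and calculate percentage conversion as 100 × (1 − R/R₀), using the diazirine-to-standard fluorine integral ratios for lit (R) and dark (R₀) samples.

The iridium can stay in DMSO/water. Evidence on the size of the penalty is thin, so I'll repeat deazaflavin there too. The order can wait until I've tried labelling real gels in aerated buffer.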